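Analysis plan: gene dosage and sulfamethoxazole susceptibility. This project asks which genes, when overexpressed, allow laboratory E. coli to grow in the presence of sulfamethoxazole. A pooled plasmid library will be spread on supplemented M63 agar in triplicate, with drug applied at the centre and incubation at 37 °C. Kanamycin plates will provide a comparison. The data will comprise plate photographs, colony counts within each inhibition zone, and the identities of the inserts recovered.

Sulfamethoxazole plates will be scored on day seven, although kanamycin plates may be scored at 48 hours. Sulfonamide-resistant clones can remain partly inhibited and become visible days after the lawn is complete, so a shared early reading risks false negatives. Empty sulfamethoxazole zones before day seven will be recorded as inconclusive. Empty-vector parent plates and validation assays will receive the same incubation. Because the minimum wait is unknown, daily counts will check whether the excess over controls has plateaued. Persistently empty zones will be reported as no resistance detected under these conditions.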